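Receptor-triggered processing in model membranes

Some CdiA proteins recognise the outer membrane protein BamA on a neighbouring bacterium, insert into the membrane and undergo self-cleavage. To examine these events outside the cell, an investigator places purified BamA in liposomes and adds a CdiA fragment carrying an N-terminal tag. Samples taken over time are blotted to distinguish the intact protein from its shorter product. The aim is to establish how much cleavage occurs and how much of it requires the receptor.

The choice of lipid largely decides whether there is any signal. Begin with DMPC (14:0 PC). E. coli polar extract is the obvious candidate because it supports BamA-catalysed barrel folding, but CdiA apparently uses BamA only for docking and then inserts itself. Extract should not be expected to support cleavage. Nor should unsaturated PC, saturated C16 or C18 PC, or short-chain PE or PG. Saturated C10 and C12 PC are usable but weaker. Choosing a restrictive lipid to suppress background can thus remove the reaction altogether, whereas the background in DMPC is modest.

To reconstitute the receptor, mix 40 µl of sonicated aqueous DMPC (20 mg/ml) with 200 µl of 10 µM BamA in Tris-buffered saline, pH 8, containing 0.03% dodecyl maltoside. Prepare empty liposomes in parallel. After five minutes on ice, add 8 ml of detergent-free buffer and chill for 30 minutes. Centrifuge at about 250,000 × g for two hours, resuspend in 200 µl, and sonicate briefly until translucent.

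Combine about 2.5 µM reconstituted BamA with 1 µM CdiA, freshly diluted from urea. Sample over four hours at a steady 25 °C, since DMPC melts near 24 °C. Blot for the tag and calculate cleaved/(cleaved + uncleaved). Typical final values are around seven tenths or more with BamA and one tenth without it.

A receptor-binding mutant should fall near background, and a cleavage-site mutant should remain intact. If cleavage is weak, pellet the vesicles and wash with carbonate to assess insertion separately. Most CdiA should be stably associated within half an hour.

This guidance rests on one fragment, extending from the receptor-binding domain to the C-terminus without the YP domain. Other temperatures or blends may alter the ranking, and behaviour in membranes containing lipopolysaccharide is not established. For another CdiA–receptor pair, start with DMPC and compare headgroups and chain lengths with and without receptor.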